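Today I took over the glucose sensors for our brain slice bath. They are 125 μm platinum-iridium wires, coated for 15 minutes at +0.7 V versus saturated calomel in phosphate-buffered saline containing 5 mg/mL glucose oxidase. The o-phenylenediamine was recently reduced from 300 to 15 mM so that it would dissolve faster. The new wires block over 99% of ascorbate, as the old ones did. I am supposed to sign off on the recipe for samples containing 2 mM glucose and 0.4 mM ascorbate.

The monomer has dropped twentyfold, and only the barrier has been checked since. This polymer seals even when dilute, so good blocking says nothing about trapped enzyme. Nor does the higher enzyme-to-monomer ratio reassure me. A dilution this large could shrink the glucose signal by tens of times and magnify relative interference just as much. Precipitating polymer may help capture enzyme in concentrated baths, although that is unproven.

Other groups' results conflict, and neither the lowest adequate concentration nor long-term stability is established, so I will test it myself.

1. I will record bare-wire ascorbate currents, then coat several wires at 300 mM and several at 15 mM under otherwise identical conditions. This comparison matters most.
2. At 300 mM, I will also try 1 mg/mL enzyme, which should save material without sacrificing sensitivity.
3. I will make another set in distilled water without added electrolyte. Sealing will take minutes instead of seconds, but relative interference may fall about threefold. I will skip potassium chloride, which can halve sensitivity.
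4. I will calibrate glucose toward saturation and fit current density to J = Jmax/(1 + KM/[glucose]), taking Jmax/KM as the sensitivity. Low Jmax suggests scarce active enzyme, while high KM suggests hindered access.
5. I will divide each wire's glucose slope by its hydrogen peroxide slope to tell enzyme trouble from detection trouble. I am hoping for about 2%.
6. I will divide coated by bare current at 1 mM ascorbate, expecting 0.1–0.3%. I will test 0.4 mM and below too, since the response is nonlinear and rankings can reverse. How quickly the deposition current decays will not predict this.
7. I will approve the recipe with the lowest ratio of current from 0.4 mM ascorbate to current from 2 mM glucose.

If we still want less monomer, I will step down gradually, always beside undiluted controls.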